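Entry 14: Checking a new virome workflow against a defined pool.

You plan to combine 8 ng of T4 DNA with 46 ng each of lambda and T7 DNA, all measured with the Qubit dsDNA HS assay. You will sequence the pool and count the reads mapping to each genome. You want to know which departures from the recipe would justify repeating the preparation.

Prepare the library by single-stranded ligation (SSLR or xGen), and expect T4 at roughly 16 to 28% of reads. An 8% target would fail sound libraries, because this glucosylated, hydroxymethylated genome exceeds its Qubit-based share with ligation.

If T4 is high while lambda and T7 remain about equal, examine the stocks before repeating anything. Treat T4 and lambda with RNase, clean both, and measure each by NanoDrop and Qubit. If T4's NanoDrop-to-Qubit ratio remains much larger, divide it by lambda's to obtain a provisional factor k. Estimate T4's share as 8k/(8k + 92), which is about 21% when k is 3. This first estimate can miss by twofold.

If T4 is almost absent, look for a multiple displacement amplification step. It leaves T4 with a share at least about a hundred times smaller than ligation does, even when the reaction lasts only half an hour. Remake that library from unamplified DNA.

Keep a ligation library whose only oddity is a T4 excess of the expected size.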